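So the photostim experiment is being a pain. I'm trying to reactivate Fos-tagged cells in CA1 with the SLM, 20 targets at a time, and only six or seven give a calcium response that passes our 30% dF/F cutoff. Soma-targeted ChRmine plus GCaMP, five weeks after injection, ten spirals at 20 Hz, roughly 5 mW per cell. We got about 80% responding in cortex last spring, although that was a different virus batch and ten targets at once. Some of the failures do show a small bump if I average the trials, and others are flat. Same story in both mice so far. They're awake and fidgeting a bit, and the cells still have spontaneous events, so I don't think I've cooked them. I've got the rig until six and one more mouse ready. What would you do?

I'd bet on underdriven cells, given CA1's depth and twice the targets. Troubleshoot on an already tested mouse first.

- Check SLM alignment on a fluorescent slide, and measure power after the objective with all 20 spots.
- Stimulate five failures singly at 5, 7.5 and 10 mW, ten trials each, excluding movement.
- If 5 mW works singly, use interleaved groups of five or ten. If they need more, use the lowest effective power.
- For cells that stay flat, shift the focus 5 to 10 microns each way and check opsin fluorescence. Dim cells implicate expression or the batch.

Score against sham trials too, since those small bumps may be real spikes. CA1 cells that recently induced Fos can give less dF/F per spike, though you'd need loose-patch to confirm that for your tag and indicator. Use the last mouse today only if something helps. Otherwise, check expression histologically in a tested mouse.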